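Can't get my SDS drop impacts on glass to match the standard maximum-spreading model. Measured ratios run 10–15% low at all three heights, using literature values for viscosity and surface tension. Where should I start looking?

Start with surface tension. Spreading takes only a few milliseconds, often too fast for SDS to cover the new surface, so the equilibrium literature value makes the model overpredict. Recalculate with water's 72 mN/m. With quarter-power Weber scaling, changing from about 37 to 72 lowers the prediction by 15%, about your gap.

Then run pure water at the same heights. If it fits, use dynamic surface tension for SDS, ideally from short-time bubble pressure measurements, or report predictions at both limits. If SDS alone stays low and you pipette the drops, trapped bubbles might be inflating the initial diameter. Check the pre-impact frames and compare with the diameter calculated from drop mass.

If water also runs low, measure impact speed and drop diameter from the video, since free fall overestimates speed and SDS drops detach smaller. Film at 5,000 frames per second or more to catch the peak. Should the offset persist, compare SDS directly against your water curve.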